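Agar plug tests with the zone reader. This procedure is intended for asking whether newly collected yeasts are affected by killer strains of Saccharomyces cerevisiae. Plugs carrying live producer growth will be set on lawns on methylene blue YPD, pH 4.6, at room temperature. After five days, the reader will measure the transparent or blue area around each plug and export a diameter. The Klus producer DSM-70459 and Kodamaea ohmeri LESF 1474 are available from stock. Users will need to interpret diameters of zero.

1. Treat zero as "no clearing or staining." Spotted on LESF 1474, DSM-70459 causes a late white halo enriched in elongated cells, without detectable killing. If plugs or new isolates give the same response, the reader's settings will miss it.
2. Include that pair as both a spot and a plug. The spot sets the endpoint, and the plug checks whether this format also shows the halo. If only the spot does, switch to spots.
3. Keep incubating after the day-five export and score white rings by eye, because discarding plates loses late responses.
4. Count elongated and normal cells in any ring and in distant lawn across replicates, to distinguish altered shape from dense growth.
5. Plate 100 µL of each sample at 1,000 cells/mL on YPD and compare colonies after three days, since rings do not reveal survival.
6. For toxins encoded by satellite RNA, compare a cured producer confirmed to lack both the RNA and killing activity. A ring that persists cannot be credited to the lost toxin.
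7. Log plates that stay blank as "no killing or halo by day N; cell shape not assessed."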